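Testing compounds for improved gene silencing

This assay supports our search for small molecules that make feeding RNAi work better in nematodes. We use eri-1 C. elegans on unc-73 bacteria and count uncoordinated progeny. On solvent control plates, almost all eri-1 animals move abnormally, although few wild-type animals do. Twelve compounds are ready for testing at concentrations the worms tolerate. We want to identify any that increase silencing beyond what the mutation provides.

1. Equalize the densities of unc-73 and empty-vector cultures, then prepare food containing 100%, 85%, 75%, 67% and 50% unc-73 culture. A clone this weak in wild type may barely clear the phenotype's threshold in eri-1, so a logarithmic series could leave every diluted plate blank.

2. Score eri-1 on each food with solvent present. Support for a sharp drop is scant and comes from another clone and mutant, so locate it yourself.

3. Select the richest RNAi mixture that leaves roughly 5–20% uncoordinated. A background near the floor suits a search for increases.

4. Fill in any abrupt gap with an intermediate mixture, and go under 50% only if most worms are still affected there. Overdiluted food can hide active compounds.

5. Seed compound and solvent plates from the same mixture on the same day, since a small dose error could resemble a hit. Include each compound with vector alone to catch direct effects on movement.

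6. Retest hits with an unrelated weak clone, because a general enhancer should work on more than one target.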